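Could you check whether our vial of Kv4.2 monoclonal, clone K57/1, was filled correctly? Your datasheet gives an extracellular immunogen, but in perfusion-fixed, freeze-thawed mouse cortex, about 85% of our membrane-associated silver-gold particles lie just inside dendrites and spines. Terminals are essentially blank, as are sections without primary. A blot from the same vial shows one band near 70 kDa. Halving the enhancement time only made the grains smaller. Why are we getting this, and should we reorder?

I wouldn't reorder. Despite its extracellular immunogen, I'd expect K57/1 to label the cytoplasmic side in aldehyde-fixed rodent brain. Dendritic and spine labeling, blank terminals and a 70 kDa band all fit Kv4.2. I can't verify the fill from here, but nothing you describe suggests a mix-up. These are the explanations I'd consider, likeliest first:

1. This is specific K57/1 labeling. Why it lies inside is unknown. Processing might relocate the loop, or the assumed topology might be inaccurate, but neither is established.
2. Scoring may add to the inside share. Grains in the cleft are easily discarded as ambiguous, while channels in vesicles or reticulum just beneath the surface get included. Primary and secondary together can reach about 20 nm, but that scatter and grain growth shouldn't favor one side so strongly. Measure grain centers only at sharply cut membranes and recount blind, keeping cleft particles and separating those more than 30 nm inside.
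3. A wrong clone is unlikely, but another Kv4.2 antibody against the tail would give the same blot and distribution, so your controls don't exclude it.

To confirm specificity in your cortex, run a tail antibody in parallel and, if obtainable, identically processed Kv4.2 knockout tissue, since omitting the primary tests only the detection reagents. The two antibodies should match in side and distribution, and the knockout should be blank. Keep the freeze-thaw step, which gives access to the inside.

If you still need to check the vial's identity, repeat the blot after preincubating the antibody with the immunizing peptide, which should abolish the band. Alternatively, apply this vial to live Kv4.2-transfected cells, at about 10 µg/ml for 30 to 60 minutes at 4 °C, then wash, fix and add fluorescent secondary. Coexpress a KChIP, since Kv4.2 alone reaches the surface poorly, and include permeabilized and untransfected controls. Surface staining of intact cells establishes an extracellular epitope in those cells, but staining only after permeabilization would not show that the vial is wrong.

If the band persists after peptide blocking, send technical support the results and lot number, and request a fill record check and a different lot. Otherwise, if the tissue controls agree, carry on and report the labeling as plasma membrane-associated, noting the observed side without inferring topology.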